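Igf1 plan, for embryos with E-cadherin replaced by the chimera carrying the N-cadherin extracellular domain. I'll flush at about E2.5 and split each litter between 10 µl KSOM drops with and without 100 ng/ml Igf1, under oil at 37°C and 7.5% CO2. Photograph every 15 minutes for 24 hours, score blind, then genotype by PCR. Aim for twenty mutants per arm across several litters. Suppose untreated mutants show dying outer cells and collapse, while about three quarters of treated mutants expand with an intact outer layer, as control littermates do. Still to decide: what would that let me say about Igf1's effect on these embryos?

I could say that added Igf1 rescues outer-cell survival and blastocyst expansion in most of these mutants over the 24 hours filmed. Splitting each litter balances parentage and developmental stage, both arms share the same culture conditions, and scoring blind before genotyping limits bias. With twenty mutants per arm, about fifteen expanding against few or none is far beyond plausible chance variation.

The result would also show that the chimera can support a working trophectoderm when a survival signal is supplied. That fits the idea that E-cadherin's extracellular domain normally promotes Igf1r signalling, although showing that this signalling is deficient in untreated mutants would require measuring receptor activation.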